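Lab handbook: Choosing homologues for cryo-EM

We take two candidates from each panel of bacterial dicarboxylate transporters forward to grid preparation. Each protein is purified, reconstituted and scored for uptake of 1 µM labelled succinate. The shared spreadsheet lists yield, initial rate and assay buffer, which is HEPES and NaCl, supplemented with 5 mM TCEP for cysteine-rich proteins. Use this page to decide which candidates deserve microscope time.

Dropping the slowest candidates is customary, but could discard active proteins. Despite its size, the tricarboxylate TCEP can push succinate uptake down to background at 5 mM.

1. Mark scores obtained with millimolar polycarboxylates as provisional, because these additives share succinate's binding groups.
2. Reassay the panel in 5 mM β-mercaptoethanol, which protects cysteines without adding carboxylates.
3. Before reinstating TCEP, even at 0.5 mM, compare rates with and without it at equal pH and salt, since the evidence covers only one transporter.
4. Allocate grids using the new rates, so that buffer differences cannot decide the shortlist.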